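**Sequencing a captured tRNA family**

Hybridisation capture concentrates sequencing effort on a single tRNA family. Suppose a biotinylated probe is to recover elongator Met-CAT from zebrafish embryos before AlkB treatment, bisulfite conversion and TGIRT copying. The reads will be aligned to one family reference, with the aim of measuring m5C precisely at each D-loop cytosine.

Capture increases depth but still pools related transcripts. Met-CAT includes both C20 and U20 members, and its retained C20 signal probably comes from misread U20. Extra reads cannot remove such an error, and dividing by the C-encoding share magnifies it.

List each captured member's base before scoring. At mixed positions, try assigning reads through differences elsewhere that survive conversion, never C/T differences, and count Cs by group with and without bisulfite. Withhold both the m5C call and the dilution correction until you know which members supply those Cs.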